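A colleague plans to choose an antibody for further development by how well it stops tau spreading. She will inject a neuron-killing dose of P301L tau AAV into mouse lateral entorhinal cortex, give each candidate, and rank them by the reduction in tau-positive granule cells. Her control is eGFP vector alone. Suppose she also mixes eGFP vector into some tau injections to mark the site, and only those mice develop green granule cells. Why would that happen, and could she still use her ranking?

Green granule cells are expected. When tau destroys this projection, a harmless co-injected reporter appears in scattered target neurons. Given alone, even at a higher dose, it remains within the pathway, so her control makes tau look uniquely mobile. The likeliest explanation is that dying terminals release vector and granule cells then make the protein themselves. Uptake of leaked protein has not been excluded.

This undermines the ranking, because an antibody that simply preserves axons could lower the count without blocking propagation.

She should give both vectors together, at 2 billion particles each, in the control-antibody arm and every candidate arm. At five weeks she should score granule cells for both proteins and measure entorhinal survival and terminal loss. Before naming a mechanism, she should test labeled cells for transgene RNA by in situ hybridization, since transcripts would point to vector transfer.

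My recommendation is to revise the plan. Where eGFP appears downstream, she should not count tau-positive cells as specific propagation, and she should advance pathway-preserving antibodies as protective candidates only.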